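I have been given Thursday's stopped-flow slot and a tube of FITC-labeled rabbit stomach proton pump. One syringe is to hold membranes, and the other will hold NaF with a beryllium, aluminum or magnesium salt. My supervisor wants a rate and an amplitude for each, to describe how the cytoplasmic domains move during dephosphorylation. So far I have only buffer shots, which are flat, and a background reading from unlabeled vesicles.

The usual approach would be to fit all three transients and assign each amplitude to a conformation, but the aluminum transient may not report the protein at all. Millimolar aluminum with fluoride strongly quenches FITC on the gastric pump, apparently nonspecifically. Real changes are below a tenth of baseline, and faster mixing will not rescue them. My buffer shots lack the complex and my background lacks dye, so neither gives any warning.

Here is what I will do instead.

1. I will remove aluminum from the series and propose radiolabeled antagonist binding or structural work for that state.
2. I will aim for about 7 µg/mL membranes after mixing, in potassium-free buffer with 1 mM MgCl₂, pH 7.0, at 37 °C. Excitation will be at 495 nm and detection around 515 nm.
3. My reference will be real E2P, made with final concentrations of 5 mM MgCl₂ and 5 mM phosphate. It should brighten over a minute or two.
4. Fresh membranes will meet 1 mM BeSO₄ and 4 mM NaF, which should brighten them within seconds.
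5. After washing the lines, I will use 5 mM MgCl₂ and 10 mM NaF. This decline is slow, so covering seven half-times takes roughly ten minutes.
6. I will compute 100 × (plateau − baseline)/baseline, using equally long buffer shots to account for dilution and drift, then compare direction and magnitude with the reference.

Half-times within about twofold of those for inhibition or phosphorylation would support binding. FITC blocks ATP binding, so activity assays need p-nitrophenyl phosphate.

Direct reaction with the dye is unproven, but I can test for interference by shooting each complete mixture against free dye and denatured labeled vesicles. I must check pH, since acid dims fluorescein. Aluminum would have to pass both at a fully inhibiting dose. Subtracting its effect is unsafe because bound dye may behave differently. None of these traces will tell me whether the luminal gate is open.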